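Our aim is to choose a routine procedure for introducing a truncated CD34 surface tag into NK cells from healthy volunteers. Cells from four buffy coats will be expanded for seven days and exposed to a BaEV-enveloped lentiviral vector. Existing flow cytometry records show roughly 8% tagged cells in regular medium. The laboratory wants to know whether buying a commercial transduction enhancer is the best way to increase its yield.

The main arm will use methylcellulose at a final viscosity of 3 centipoise, verified at 37°C, with washout after 24 hours. Comparing enhancers alone would miss the larger gain from thickening, roughly five- to eightfold when cells express the envelope's receptor, as these do. We will neither thicken further, which reduces the benefit, nor combine methylcellulose with enhancers, which adds nothing. Because supporting evidence is sparse, each donor will also supply plain-medium and enhancer-only controls at the same nonsaturating dose. Day-nine viable tagged cell counts will decide, provided viability remains unchanged as expected.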